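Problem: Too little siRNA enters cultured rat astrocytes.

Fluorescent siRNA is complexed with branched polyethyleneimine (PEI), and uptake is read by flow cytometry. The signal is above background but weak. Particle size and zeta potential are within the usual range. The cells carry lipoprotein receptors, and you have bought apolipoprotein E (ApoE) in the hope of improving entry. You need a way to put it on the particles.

The usual recipe precoats particles with polysorbate 80 to anchor ApoE, but it comes from solid nanoparticles and can reduce polyplex uptake to that of free siRNA. Size and charge can stay normal, and more ApoE binds, so routine checks give no warning. Using less surfactant is no clear fix, since that can destabilize PEI complexes.

Remedy: Omit the polysorbate. Form complexes at N/P 7 in 10 mM HEPES, pH 7.2, for 30 minutes. Add ApoE to 12.5 µg/mL and leave for one hour at room temperature. Apply 50 pmol siRNA per well of a 24-well plate for 24 hours without serum. Quench surface fluorescence with trypan blue, then compare uptake with free siRNA and volume-matched uncoated complexes.

If the signal stays weak: PEI holds little ApoE, so expect only a slight gain. Titrate the protein against uptake, and consider a hydrophobic polymer, which should retain more and benefit more. The evidence is limited to two polymers in one glioma line, so confirm both uptake and knockdown in your astrocytes.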